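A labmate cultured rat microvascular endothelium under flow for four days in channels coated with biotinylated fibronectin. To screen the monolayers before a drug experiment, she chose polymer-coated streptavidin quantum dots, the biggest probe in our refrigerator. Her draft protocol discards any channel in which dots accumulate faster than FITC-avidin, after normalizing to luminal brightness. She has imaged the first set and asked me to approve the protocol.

This rule could discard healthy monolayers. Bigger means slower only along a common pathway, and these dots seem to bypass junctions by going through cells. At rest, their apparent permeability can be about fourfold that of albumin-sized avidin.

She should screen junctions with FITC-avidin and 300 kDa phycoerythrin-NeutrAvidin instead. Because the dot behavior is documented for only one formulation, she should also overlay her images on cell outlines. Border lines and corner spots indicate junctional passage, while diffuse signal suggests a cellular route and gives no reason to reject a channel.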